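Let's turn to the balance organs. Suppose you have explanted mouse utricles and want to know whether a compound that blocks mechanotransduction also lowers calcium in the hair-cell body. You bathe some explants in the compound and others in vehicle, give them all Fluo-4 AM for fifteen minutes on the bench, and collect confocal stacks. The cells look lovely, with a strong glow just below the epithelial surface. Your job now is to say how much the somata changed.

You will want to measure that glow, but it is the part most likely to mislead you. Beneath the cuticular plate, mitochondria and endocytic vesicles appear to trap the dye. In chick cochlea, this punctate signal stays bright when transduction stops, even after short loading at room temperature. The cytosolic response shows in the lower half of the cell, where breaking tip links roughly halves fluorescence.

Call the trapped share of control fluorescence f and the cytosolic treated/control ratio r. What you measure is f + (1 − f)r. If both are 0.5, you get 0.75, and as f approaches one, your effect vanishes.

So first, check that your stacks cover whole cells and that the somata aren't saturated, as they can be at bundle settings. Reslice along each cell's long axis.

Second, plot intensity from bundle to base in several vehicle and treated cells, noting where the puncta end. You need this step because the chick pattern may not hold in mouse utricle, and trapping is only inferred from how the signal looks and behaves.

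Third, start your box halfway down the soma and finish just inside the basal pole. If puncta reach into it, lower the top edge by the same rule in every group. Score bundles separately.

Fourth, discard extremely bright, extruding cells and those with splayed bundles. Don't discard a cell for a dim bundle, since your blocker should dim it too.

Fifth, take integrated density for equal boxes, or mean intensity for unequal ones, and divide by the matched vehicle mean. Report this as a fluorescence ratio, since you haven't calibrated concentrations.

Why should the base respond at all? Probably because closing transduction channels hyperpolarizes the cell and shuts basolateral voltage-gated calcium channels. If your bundles dim and your somata don't, search your boxes for puncta before declaring calcium unchanged.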